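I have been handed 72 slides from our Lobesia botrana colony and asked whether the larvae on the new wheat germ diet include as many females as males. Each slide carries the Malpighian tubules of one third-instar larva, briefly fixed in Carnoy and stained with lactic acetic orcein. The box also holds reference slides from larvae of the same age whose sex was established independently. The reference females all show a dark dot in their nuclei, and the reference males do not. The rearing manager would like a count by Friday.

The dot is sex chromatin, formed by the many copies of the W chromosome in a polyploid female nucleus. Before counting, I need to decide whether a slide without it can be read as male.

In this species that reading fails in fifth instars, where the body can be tiny or absent in the very large nuclei of a female, however good the stain. These larvae are third instars, though. Their nuclei are of lower ploidy, the body is clear at this age, and the reference females show it reliably. Ordinary scoring is the right approach.

I will inspect many nuclei on each slide, with the references beside me. A consistent body means female, even if it is small, and well-stained nuclei that consistently lack it mean male. Then I will divide the number of females by 72 and report that fraction with a binomial confidence interval, so the manager can see whether it is compatible with one half. The slides in this box are enough to do the job.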